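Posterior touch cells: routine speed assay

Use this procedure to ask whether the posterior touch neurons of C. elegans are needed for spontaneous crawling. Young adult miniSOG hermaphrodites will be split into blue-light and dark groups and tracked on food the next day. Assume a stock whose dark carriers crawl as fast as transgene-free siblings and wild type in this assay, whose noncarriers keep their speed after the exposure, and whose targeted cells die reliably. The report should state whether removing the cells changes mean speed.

Dark siblings are a poor control when they are already slow. That can happen in worms expressing miniSOG in touch neurons, although it is documented in one strain and differs from lab to lab. It is the reason for checking a line against noncarriers and wild type. This stock matches both in the same assay, so its control is unimpaired, whichever explanation of the defect is right. The ordinary sibling comparison applies.

1. Raise carriers to young adulthood at 20 °C on OP50-seeded NGM, protected from light. Shared rearing keeps age and feeding from separating the groups.
2. Assign siblings at random to several exposure plates and several dark plates. Replicate plates keep one unusual lawn from deciding the result.
3. Illuminate the exposure group at 470 nm and 1.7 mW/mm² for 4 minutes. Blue light makes miniSOG produce the reactive oxygen that kills the cells. Handle the dark group identically, leaving the lamp off.
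4. Keep both groups dark for about 18 hours. This gives the targeted cells time to die while the groups remain the same age.
5. Settle the plates for 30 minutes in an isolated chamber. Handling stimulates the worms, and the question concerns their spontaneous movement.
6. Record on food under red light for 15 minutes at 20 Hz, alternating between groups. Food makes the slowing from lost touch sensation easier to see, and red light avoids activating miniSOG.
7. Calculate the difference in mean speed and its confidence interval, accounting for plate effects. Worms that share a plate are not fully independent.
8. Report the difference as the effect of ablation. Read a narrow interval around zero as showing that the posterior touch neurons are dispensable for spontaneous crawling speed under these conditions.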